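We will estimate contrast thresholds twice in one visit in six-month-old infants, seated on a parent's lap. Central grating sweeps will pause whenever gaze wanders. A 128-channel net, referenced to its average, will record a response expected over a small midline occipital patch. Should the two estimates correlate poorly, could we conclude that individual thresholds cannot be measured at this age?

The proposal draws its signal from a few sensors and its baseline from all of them. In that arrangement, a disturbance anywhere can leak into the measurement, while background common to those few sensors stays put.

Sucking and squirming could supply the former, and posterior brain activity the latter. Both would lower the correlation, and you might blame age for a processing choice.

In adults, a reference made of Oz, O1, O2, POz and Iz can improve z-scores and contrast threshold reliability by cancelling proportionally more noise than response. Infants may benefit too, but that needs testing. Please repair bad channels, confirm that the peak is compact, and subtract the mean of the equivalent five sites. Compare z-scores, failed estimates and ICC(3,1) with the whole-head version, bootstrapping infants for intervals, before declaring the thresholds unmeasurable.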